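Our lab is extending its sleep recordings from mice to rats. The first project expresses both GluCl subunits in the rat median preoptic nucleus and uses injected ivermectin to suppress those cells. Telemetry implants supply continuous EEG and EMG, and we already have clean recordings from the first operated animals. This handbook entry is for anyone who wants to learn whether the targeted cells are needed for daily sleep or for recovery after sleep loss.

1. Find a dose that leaves sleep alone in rats without a working channel. Prepare these controls with identical surgery and only the β subunit. Record 24 hours of baseline and at least 48 hours after each candidate dose. This matters because, in mice, 10 mg/kg intraperitoneally can itself raise wakefulness and lower NREM and REM sleep. Against vehicle alone, that looks just like silencing sleep-promoting cells.

2. Use mouse doses only as a starting guide. In propylene glycol, 5 mg/kg appears effective without detectably disturbing control mice, while 2.5 mg/kg appears to leave sleep unchanged even with both subunits. This narrow window rests on little evidence and may differ in rats. Start testing at 5 mg/kg, subject to veterinary approval.

3. Reject any dose that shifts any state in controls. Also require confidence intervals that exclude a shift as large as the effect you seek, because a nonsignificant result in a few rats can hide one.

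4. Verify silencing in two-subunit rats on the second day, using electrophysiology or c-Fos with a cell-type marker. A dose that spares controls may simply be too weak.

5. Give both groups vehicle first and ivermectin afterward, at the same circadian time. Ivermectin acts for days and would contaminate a vehicle session held soon after it.

6. Record for four days, and analyze every light and dark phase separately. Pooling can bury an effect that arrives late or occupies one phase.

7. Calculate ivermectin minus vehicle for each rat, then subtract the control mean from the two-subunit mean. Test the group × treatment interaction, which asks whether the channel adds anything to the drug's own action.

8. Dose controls during sleep deprivation experiments too, since a dose that spares ordinary sleep might alter recovery. Revalidate whenever the strain, route, vehicle, channel variant or cell type changes.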